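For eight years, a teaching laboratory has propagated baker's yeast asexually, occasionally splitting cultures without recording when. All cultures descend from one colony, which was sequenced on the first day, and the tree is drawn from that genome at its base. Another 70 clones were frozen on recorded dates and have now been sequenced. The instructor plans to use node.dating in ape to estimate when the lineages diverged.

Start with a lineage gaining substitutions at a constant rate r. A branch lasting t years carries a count l that is Poisson with mean rt. Summing along a path gives

expected root-to-tip distance = r × (sampling date − root date).

When the root is unknown, it is tempting to choose whichever position makes this line fit best. Because paths share branches, the points are dependent, and that choice can be wrong. Such cases call for estimating the root within the dating fit. Here, however, the sequenced founding colony is the root. Nothing has to be searched for, and node.dating is a sound choice.

Given that root, the log likelihood is, up to a constant, the sum over branches of l × log(rt) − rt. Each t is a child's date minus its parent's, so maximising the sum dates the nodes. The procedure follows.

1. Keep the founder as root, skip `rtt`, and express branch lengths in substitutions. Plot distance against date to look for temporal signal.

2. Run `mu <- estimate.mu(tree, dates)` and then `estimate.dates(tree, dates, mu)`.

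3. An adequate model should reproduce the data. Use DiagnoDating to simulate counts on the dated tree and compare the branch length mean, variance, maximum and internal fraction with the real ones, controlling the false discovery rate.

4. Optimised durations follow the counts too closely for residual testing. Approximate a posterior by multiplying them by r and running BactDating briefly under a continuous strict clock, with clock and coalescent rates fixed.

5. If F is the Poisson cumulative distribution with mean rt, a uniform draw u between F(l−1) and F(l) is uniform overall. Hence qnorm(u) should be standard normal. Apply the Anderson-Darling test to each posterior tree and take the median p-value.

Should a check fail, examine unusual branches and consider causes such as rate changes. Otherwise, report the dates as estimates under a strict clock.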